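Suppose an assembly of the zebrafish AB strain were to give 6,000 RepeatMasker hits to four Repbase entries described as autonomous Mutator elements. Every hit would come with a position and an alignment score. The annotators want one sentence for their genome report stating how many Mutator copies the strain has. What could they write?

Calling a hit Mutator takes two premises: the locus resembles an entry, and that entry is Mutator. Scores support only the first. Thus 6,000 assignments rest on four labels, and Repbase's supposedly autonomous zebrafish Mutator entries show no match to Mutator transposases.

It follows that the entries need testing. Compare their six-frame translations with trusted catalytic domains from Mutator and other superfamilies, keeping all four out of the references. Count supported families, reclassify those clearly belonging elsewhere, and list other hits as unconfirmed. Failure does not prove absence, so if all four fail, write "Mutator: none confirmed".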